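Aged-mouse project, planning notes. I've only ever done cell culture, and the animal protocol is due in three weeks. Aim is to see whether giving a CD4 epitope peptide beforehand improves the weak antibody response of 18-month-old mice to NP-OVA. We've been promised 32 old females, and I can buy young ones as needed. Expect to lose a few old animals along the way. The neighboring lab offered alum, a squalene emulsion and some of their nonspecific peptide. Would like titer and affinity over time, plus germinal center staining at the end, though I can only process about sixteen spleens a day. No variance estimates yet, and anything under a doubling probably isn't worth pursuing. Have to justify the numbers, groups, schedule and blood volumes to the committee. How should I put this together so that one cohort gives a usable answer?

Put all 32 old mice into one comparison, with 16 receiving the epitope in adjuvant and 16 adjuvant alone, since more arms would leave you underpowered. Don't make the nonspecific peptide your only baseline. An unrelated peptide can sometimes lower the later antibody response, making a useless epitope look helpful.

Add eight young females of the same strain per treatment as a benchmark for the age deficit, and eight more given the nonspecific peptide, making 56 mice. Tell the committee that a benefit in old mice would need a follow-up with all three treatments to show sequence specificity.

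Make day 21 log anti-NP IgG titer your primary endpoint. Assuming a standard deviation of 0.3 log10, 14 survivors per group gives 80 percent power for about a 2.1-fold difference at a two-sided alpha of 0.05. At 0.4, that becomes 2.8-fold, so show the committee both assumptions.

I would use this schedule:

- On day -21, give the squalene emulsion subcutaneously with 50 µg of peptide or its vehicle. OVA 323-339 suits C57BL/6 and BALB/c mice. Check the neighbors' peptide, because you want an unrelated helper epitope of comparable purity that binds your strain's MHC class II.
- On day 0, give everyone 50 µg of NP-OVA in alum intraperitoneally, which produces a splenic response.
- On days -1, 7 and 14, take 50 µL of saphenous blood. The 150 µL total is under 1 percent of a 20 g mouse's weight.
- On day 21, collect terminal blood and spleens. Stain for viability, B220, Fas, GL7 and NP binding, plus CD4, CXCR5 and PD-1. Choose day 28 instead if affinity matters more than germinal center size.

Stagger the start across four blocks of 14, each containing all five groups, so every harvest falls on day 21. Randomize within cages, code the samples and include block in the analysis.

Measure titer on densely conjugated NP-BSA, and estimate affinity from the ratio of binding to sparse and dense conjugates, roughly NP2 and NP25. Run each mouse's sera together.

Meet the veterinarian this week about training, humane endpoints and exclusions for tumors. Request about six extra young mice to rehearse the procedures and confirm that the peptide primes T cells before you commit the old ones.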